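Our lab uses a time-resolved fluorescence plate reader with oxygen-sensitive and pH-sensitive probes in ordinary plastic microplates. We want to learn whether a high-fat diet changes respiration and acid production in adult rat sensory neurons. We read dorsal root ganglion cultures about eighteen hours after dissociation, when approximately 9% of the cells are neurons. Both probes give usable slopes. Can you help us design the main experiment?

The customary first move is to purify the neurons, but that adds handling, risks losing the large ones, and may remove very little unwanted signal. At eighteen hours, these big cells can account for most acid production as well as most respiration, whichever instrument records them. Support for this is sparse, so confirm it under both diets.

For each probe, reserve companion wells with no coating. Wash out their weakly attached neurons with several changes of medium soon after seeding, using timing established by staining. Read them alongside complete cultures the next day, with identical additions. Afterward, use NeuN and DAPI to verify that few neurons and many other cells remain.

Convert the signals to oxygen and acidification rates and subtract cell-free blanks. Multiply each depleted-to-complete rate ratio by the complete-to-depleted ratio of non-neuronal counts. This estimates the non-neuronal portion, which you need both at rest and after stimulation.

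Purify only if that portion could plausibly explain the diet effect. Pair the diets on each plate, normalize to nuclei, and check that their neuronal proportions agree.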